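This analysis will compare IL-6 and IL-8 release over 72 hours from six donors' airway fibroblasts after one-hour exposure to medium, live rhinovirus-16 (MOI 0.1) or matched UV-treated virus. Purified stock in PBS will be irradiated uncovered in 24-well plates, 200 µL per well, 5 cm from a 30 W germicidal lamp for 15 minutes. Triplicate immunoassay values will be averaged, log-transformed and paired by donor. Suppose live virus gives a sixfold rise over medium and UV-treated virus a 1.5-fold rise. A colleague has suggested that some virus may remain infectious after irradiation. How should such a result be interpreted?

I first want to know whether enough virus could survive to matter, since even a small infectious fraction could spread over 72 hours. Here, 200 µL forms a layer about a millimetre deep, with no lid and little in purified PBS stock to absorb UV. A 30 W lamp at 5 cm should deliver several milliwatts per square centimetre, giving roughly several joules per square centimetre in 15 minutes. Picornaviruses lose several logs of infectivity at tens of millijoules per square centimetre, so I have around a hundredfold margin. Meaningful survival is unlikely, and it would only narrow the difference between the virus arms.

Could that generous dose damage capsids too? It could, so I wouldn't treat the UV arm as an exact measure of what intact, nonreplicating particles do. However, at MOI 0.1 with a one-hour exposure, I would expect a modest input stimulus compared with three days of viral RNA production.

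I would conclude that most of the IL-6 and IL-8 response requires infectious virus, most likely through replication. Live virus gives four times the release seen with UV-treated virus. The remaining 1.5-fold rise, if consistent across donors, probably reflects sensing of inactivated particles or other stock components, and is not evidence of failed inactivation.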